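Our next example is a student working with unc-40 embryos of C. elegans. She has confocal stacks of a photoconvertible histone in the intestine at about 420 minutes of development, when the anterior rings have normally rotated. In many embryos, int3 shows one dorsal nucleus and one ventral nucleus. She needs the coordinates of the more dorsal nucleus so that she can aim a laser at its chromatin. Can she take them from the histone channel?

Yes, she can. Nuclei mislead when you use them to infer that whole cells have rotated, because they can lie dorsal and ventral inside cells that remain left and right. That question requires membrane-labelled boundaries scored against the midlines. But her target is the chromatin itself, and the histone signal shows directly where it is, whichever way the surrounding cell lies. So she proceeds as usual. She orients the stack, finds the two int3 nuclei, takes the centre of the more dorsal one and aims the laser there.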